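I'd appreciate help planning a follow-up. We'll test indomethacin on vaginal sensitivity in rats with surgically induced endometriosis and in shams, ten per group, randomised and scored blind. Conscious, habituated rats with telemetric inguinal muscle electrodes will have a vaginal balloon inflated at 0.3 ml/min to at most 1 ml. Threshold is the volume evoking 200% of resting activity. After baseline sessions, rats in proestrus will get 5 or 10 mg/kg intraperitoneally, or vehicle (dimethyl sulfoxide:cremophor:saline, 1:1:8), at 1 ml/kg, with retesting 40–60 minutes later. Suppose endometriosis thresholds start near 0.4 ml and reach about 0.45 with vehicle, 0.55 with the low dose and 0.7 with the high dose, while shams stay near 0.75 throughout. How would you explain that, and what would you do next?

Your number starts as balloon volume, becomes wall tension, then afferent firing, then a spinal reflex, and finally muscle activity relative to rest. I'd look for places along that chain where the threshold could rise without any reduction in sensitivity.

At the first step, some volume goes into expanding the vagina without generating much pressure. Prostaglandins affect smooth muscle, so indomethacin could make the wall more compliant. However, it would have to accommodate over 50% more volume than with vehicle, and only in endometriosis rats. The unchanged shams make that unlikely.

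Further along, absorbed vehicle could dampen the nerves or the reflex. Each rat receives about 0.1 ml/kg each of dimethyl sulfoxide and cremophor, which is a modest exposure and identical across doses. Your vehicle group measures its contribution together with handling and retesting, at about 0.05 ml, against 0.30 ml at the high dose. It cannot explain the dose response. General motor suppression should also raise sham thresholds, and they have room to rise before the 1 ml limit. You can confirm from the existing traces that resting activity, the denominator of your threshold, is stable.

The likeliest explanation is that indomethacin dose-dependently reverses endometriosis-associated vaginal hypersensitivity by inhibiting cyclooxygenase and reducing prostaglandin sensitisation. The gains over vehicle are about 0.10 and 0.25 ml, with the high dose bringing thresholds close to sham. An effect within an hour points to ongoing prostaglandin signalling, as lesions could not shrink that quickly.

Next, I'd measure prostaglandin E2 in lesions, peritoneal fluid, vaginal tissue and spinal cord at the same interval, and compare selective COX-1 and COX-2 inhibitors, recording balloon pressure alongside volume. Local versus intrathecal dosing would then help locate the action. I'd keep these doses to single administrations, because repeating them causes intestinal ulceration in rats.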